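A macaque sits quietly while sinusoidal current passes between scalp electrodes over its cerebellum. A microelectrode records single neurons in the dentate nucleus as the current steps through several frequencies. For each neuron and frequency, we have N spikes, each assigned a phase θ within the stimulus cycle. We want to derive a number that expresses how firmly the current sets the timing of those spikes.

Purkinje cells on opposing walls of a fold point in roughly opposite directions, so one current can excite them half a cycle apart. A shared target may therefore fire around both φ and φ + π.

Let those peaks hold fractions p and 1 − p of the spikes, with identical Gaussian jitter σ in radians. Since exp(iπ) = −1, the ordinary phase-locking value is

PLV1 = |mean(exp(iθ))| = |2p − 1| exp(−σ²/2).

An even split gives zero however precise the firing. Now double every phase. Since exp(2iπ) = 1, the split drops out:

PLV2 = |mean(exp(2iθ))| = exp(−2σ²).

Doubling also doubles the jitter, so PLV1 remains better for a lone peak. We therefore compute both at every frequency and test the larger. For independent spikes, its 1% chance level is about 2.3/√N, and 4.2/√N leaves a margin for repeated testing. A significant response with PLV2 above PLV1 counts as bimodal.

That label describes shape and does not prove the assumed wiring. Its prevalence in awake monkeys is uncertain, so examine each phase histogram and compare spike waveforms across phases to check for artifacts.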